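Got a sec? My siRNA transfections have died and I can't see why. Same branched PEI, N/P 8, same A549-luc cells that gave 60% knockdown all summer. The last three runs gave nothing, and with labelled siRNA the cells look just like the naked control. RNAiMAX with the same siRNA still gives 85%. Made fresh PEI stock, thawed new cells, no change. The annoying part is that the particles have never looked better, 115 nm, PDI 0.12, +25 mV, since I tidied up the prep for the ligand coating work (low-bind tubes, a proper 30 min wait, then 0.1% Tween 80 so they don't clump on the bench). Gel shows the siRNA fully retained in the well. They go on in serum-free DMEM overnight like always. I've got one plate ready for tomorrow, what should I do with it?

Use the plate to run your exact summer prep against the new one. My bet is the Tween 80. At 0.1% it can abolish uptake of PEI/siRNA complexes while size, PDI and charge in buffer look excellent. The reason is uncertain, but the complexes may fall apart in medium. It may also have removed something you were relying on: PEI complexes grow in DMEM and settle onto the monolayer, whereas small, stable ones reach it much more slowly. RNAiMAX clears the siRNA and the assay, while DLS and the gel only show that complexes form.

Keep N/P 8 and your usual dose, and run four preps in triplicate: the summer method in the old tubes, the full new method, the new method without Tween, and the summer method plus 0.1% Tween. I wouldn't spend wells on less Tween, since lower concentrations can destabilise PEI complexes even in buffer. Split the new-method conditions from one batch. Add untreated and RNAiMAX wells, plus non-targeting controls for at least the first two, and check viability, since overnight Tween without serum can hurt cells. If you have spare wells, labelled siRNA will give you an early answer at four to six hours.

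If dropping Tween rescues it and adding Tween kills the summer prep, you have your cause. If the new method fails even without Tween, the wait is next and the tubes are a distant third, so go back to the old timing first. If the summer prep fails too, check the PEI stock's pH and concentration and the complexing buffer, then try N/P 6 to 12.

While that incubates, dilute the old and new preps into DMEM at 37 °C and size them straight away and after an hour. If only the old one grows, settling may have contributed to your summer knockdown.

For the ligand work, make the complexes in 10 to 20 mM HEPES with 5% glucose, which usually keeps them small on the bench without surfactant. Add the ligand directly, and judge each change by uptake and knockdown. If small particles still underperform, spin the plate at about 200 g for five minutes only after letting them grow briefly in medium, or raise the dose.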